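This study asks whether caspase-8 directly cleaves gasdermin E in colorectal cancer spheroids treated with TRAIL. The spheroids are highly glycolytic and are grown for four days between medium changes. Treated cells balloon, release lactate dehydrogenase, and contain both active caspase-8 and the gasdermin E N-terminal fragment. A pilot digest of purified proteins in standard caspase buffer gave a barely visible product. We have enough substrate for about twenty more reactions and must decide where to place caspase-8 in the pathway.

The primary comparison will be across pH, ahead of any dose series. These spheroids may acidify, and a neutral digest can then understate cleavage despite perfect controls. Caspase-8 cuts gasdermin E markedly better at pH 6.5 and appears to bypass caspase-3 in acidified cells. Support is limited to blots, so we will verify the effect ourselves.

1. We will prepare 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Portions will be set to pH 7.4, 7.0 and 6.5 at 37 °C and rechecked after adding protein storage buffers.
2. Each portion will receive 2 µM gasdermin E, with or without 100 nM caspase-8, and be sampled at 0, 30 and 120 minutes.
3. Two further reactions at pH 6.5 will contain a caspase inhibitor or D270A substrate. Both must lack the fragment.
4. At pH 7.4 and 6.5, we will test caspase-8 on Bid and caspase-3 on gasdermin E to assess specificity, bringing the total to twelve reactions.
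5. We will compare the fraction cleaved, f, on one gel. Provided substrate is well below Km, kcat/Km is approximately −ln(1 − f)/(E × t), with E the active enzyme concentration and t the time. Uniformly weak cleavage will prompt more enzyme or dimer-stabilizing salts.
6. We will measure intracellular pH in treated spheroids and match later digests to it. Caspase-3 and caspase-8 will be depleted separately, because both cut at Asp270 and give identical fragments.
7. Alongside TRAIL, we will counter acidification with 5 mM ammonium chloride or impose it with 20 mM lactic acid. Hydrochloric acid should mimic lactic acid, whereas sodium lactate should not.

Claims of direct cleavage will rest on the digests, since acidity can also promote upstream activation. Every conclusion will specify its pH. If the spheroids stay neutral, caspase-3 remains the expected route.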